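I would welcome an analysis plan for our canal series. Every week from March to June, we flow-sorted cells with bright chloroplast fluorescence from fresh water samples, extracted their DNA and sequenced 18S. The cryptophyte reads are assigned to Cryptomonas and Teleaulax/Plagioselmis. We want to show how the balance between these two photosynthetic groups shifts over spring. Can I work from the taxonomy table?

Use the taxonomy table and plot the two groups directly. Genus names become unreliable evidence of photosynthesis when DNA comes from whole water, where aplastidic cryptophytes apparently share those assignments and remain after CRY1 and Goniomonas are discarded. Such samples need a curve built from cells scored for plastids. Your sorter already selected each cell for its chloroplast before extraction, so there is no need to add that scoring.

Apply your normal quality filtering, inspect the blanks and set aside samples with too few cryptophyte reads for a stable proportion. For each week, sum the variants within Cryptomonas and within Teleaulax/Plagioselmis. Divide each sum by all cryptophyte reads in that sample, and plot the proportions against date, showing replicates if you have them.

Describe the result as the relative 18S abundance of each group among sorted, pigmented cryptophytes, and give the sorting gate in your methods. As with any amplicon series, gene copy numbers differ among taxa, so emphasize the direction and timing of the shift. Equal read shares need not mean equal cell numbers.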